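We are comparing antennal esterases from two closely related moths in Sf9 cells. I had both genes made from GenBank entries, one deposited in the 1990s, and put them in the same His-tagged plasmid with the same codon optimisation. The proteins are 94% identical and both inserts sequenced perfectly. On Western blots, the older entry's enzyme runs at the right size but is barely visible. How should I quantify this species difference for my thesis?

Most people would first load more of the weak lysate or lengthen the exposure. That may give a measurable band, but it cannot tell you whether the moth really makes that protein. Your insert sequencing only confirms a faithful copy of the database entry.

A small mistake can leave both size and identity looking normal. Rhesus lymphocryptovirus gH, as given in RefSeq, has an apparent assembly error near position 614 that stays in frame, costs it a cysteine and sharply lowers expression. A single example cannot tell us how likely this is for your esterase, but you can check directly.

1. Follow both entries back to their original submissions, and set aside any records that merely copy them.
2. Find independent genome or transcriptome reads, ideally from the same moth strains. If there are none, amplify and sequence the coding regions from antennal cDNA. Put your effort here first.
3. Align the old and new translations with several moth esterases, and inspect every disagreement.
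4. Pay particular attention to a missing conserved cysteine, an unexpected proline or a short garbled stretch beside a gap. Check the native bases for insertions or deletions that briefly displace the frame.
5. If the reads and conservation favour another version, make a construct that changes only that stretch.
6. Transfect the original, the revision and the other species' gene in parallel, with the same plasmid backbone and tag. Run serial dilutions from equal total protein, and divide unsaturated band signals by each lane's total protein stain.

If the revision restores expression, that stretch explains the loss, and your species comparison should use the revised construct. Some difference may remain. If the sequences agree or the revision stays faint, check transfection and the insoluble fraction before attributing the result to biology.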